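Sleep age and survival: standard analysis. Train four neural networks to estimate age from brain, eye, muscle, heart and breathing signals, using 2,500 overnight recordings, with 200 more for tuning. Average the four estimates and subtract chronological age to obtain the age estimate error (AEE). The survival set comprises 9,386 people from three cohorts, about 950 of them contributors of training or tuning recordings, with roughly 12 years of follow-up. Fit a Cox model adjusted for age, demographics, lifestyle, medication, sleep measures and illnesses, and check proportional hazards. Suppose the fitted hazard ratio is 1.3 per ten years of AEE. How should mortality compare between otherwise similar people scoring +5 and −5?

I'll follow the age information from the sleeper to the hazard ratio. The recording captures lasting physiology along with the quirks of one night, and the networks keep whatever predicts age, leaving behind health information unrelated to it. Averaging four estimates removes some model noise. The remaining noise tends to weaken the association, but the fitted 1.3 already describes the score as measured.

Next I subtract chronological age. Networks tend to pull estimates towards the middle, making young people look older and old people younger, so some age survives inside AEE. That could badly distort a crude mortality comparison. Here, though, the Cox model includes age, which absorbs that trend provided age is modelled adequately.

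Then the scores enter the survival set, where I wonder about the 950 people used in development. If the networks partly memorised their ages, their real physiological deviation was left behind and their AEE shrank towards zero. But they are only about a tenth of the sample, and scores near zero have little leverage on a slope. The networks were also never trained on deaths. To create this association, that small group would need a strong mortality difference lined up with a systematic shift in AEE after adjustment. A slight change in precision or slope is much likelier, and refitting without them would show its size.

Finally, the model turns the score into a log hazard. The gap from −5 to +5 is ten years, exactly the unit of the reported ratio. I therefore expect the person at +5 to have about 1.3 times the mortality hazard of an otherwise similar person at −5, or a 30% higher death rate at any given time. Cumulative risk rises slightly less: an illustrative 20% risk over twelve years would become about 25%. This is an adjusted association, and it does not show that changing someone's sleep would change their survival.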